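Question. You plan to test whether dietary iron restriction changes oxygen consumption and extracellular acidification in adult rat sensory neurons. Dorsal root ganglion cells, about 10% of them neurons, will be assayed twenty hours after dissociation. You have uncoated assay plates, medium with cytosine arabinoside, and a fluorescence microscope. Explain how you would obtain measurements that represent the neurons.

Model answer. The wanted cells are a minority, but are individually much larger than their neighbours. A total rate depends on how much each cell does as well as how many there are, so rarity alone does not show that a population's signal is swamped. Treating 90% non-neuronal cells as heavy metabolic contamination is likely to exaggerate their role, and invites a purification that could leave large neurons underrepresented.

Size alone cannot tell us who produces the acid. It is a particular finding, on limited evidence, that non-neuronal cells in these overnight cultures can supply very little of either readout, probably because they are small.

I would therefore plate the mixture and make neuron-depleted sister wells for each diet, washing repeatedly soon after plating, as neurons grip plastic weakly. The next day I would assay all wells together, at baseline and under stimulation. After confirming by NeuN and DAPI staining that the washed wells kept ample non-neuronal cells, I would multiply their rate per cell by the non-neuronal count in mixed wells. If this contribution were too small to explain the dietary effect on either readout, I would use the cultures unpurified.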